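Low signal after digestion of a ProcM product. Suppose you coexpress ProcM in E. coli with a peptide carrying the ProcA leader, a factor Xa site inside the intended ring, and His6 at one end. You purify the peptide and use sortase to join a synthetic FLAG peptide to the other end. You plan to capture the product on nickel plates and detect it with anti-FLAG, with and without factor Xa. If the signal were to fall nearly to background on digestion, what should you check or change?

Keep FLAG and troubleshoot the ring in the usual way. FLAG is a problem when it is encoded in the reporter that ProcM has to modify. A FLAG/His6 reporter that cyclizes with NisBC gives no resistant product with ProcM, even with the ProcA leader, and replacing FLAG with HA restores detectable resistance. Your FLAG is attached after purification, however, so ProcM never meets it. Ligating HA instead would label the same mixture of rings and linear chains.

Work through these steps.

1. Prepare the peptide with and without ProcM. Also prepare a version with one ring-forming residue changed to alanine, expressed with ProcM. Purify and ligate all three in the same way.

2. Confirm that each gives a good undigested signal. If one does not, correct its yield, ligation or capture before interpreting a digest.

3. Divide each preparation into equal portions. Add factor Xa to one and buffer alone to the other, and incubate them together.

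4. Capture by His6, wash, and detect FLAG. Cleavage releases FLAG from a linear peptide, whereas a thioether spanning the site holds the two tags together.

5. Subtract the blank and calculate percent resistance as 100 times the digested signal divided by the mock-digested signal. Both negative controls should fall close to background. If they stay high, improve the digestion and repeat it.

6. If the ProcM sample is clearly above those controls, you have some ring, and you can proceed with the FLAG conjugate. If it is not, test ProcM on a natural substrate and measure the mass of your unligated peptide, looking for a loss of 18 Da per dehydrated site.

If the natural substrate also goes unmodified, fix the expression or activity of ProcM. If it is modified but your peptide is not dehydrated, revisit your leader and core. If your peptide is dehydrated but remains cleavable, work on ring closure, leaving the FLAG ligation as it is.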